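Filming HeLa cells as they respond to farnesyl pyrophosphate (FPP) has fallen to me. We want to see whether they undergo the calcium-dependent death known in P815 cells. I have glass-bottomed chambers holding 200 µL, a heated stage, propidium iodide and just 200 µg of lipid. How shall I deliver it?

I need two things in one chamber that don't stay dissolved well together. With any such pair, whatever solidifies early may never reach the target, so the sequence of additions could matter.

Calcium can precipitate FPP. That is probably part of why P815 cells need 30–60 µg/mL in Tyrode's, but only 9–12 in saline with calcium added later. I suspect that a complete imaging buffer would waste my lipid or give misleadingly uneventful films, though those doses may not transfer to HeLa.

I'll titrate with both orders in saline, looking for deposits and checking that the cells stay attached without calcium. Unless that pilot argues otherwise, lipid goes first. I'll rinse twice with calcium-free PBS, apply FPP in 0.9% NaCl with the dye for 10 minutes, and start filming as I add CaCl₂ to 2 mM.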